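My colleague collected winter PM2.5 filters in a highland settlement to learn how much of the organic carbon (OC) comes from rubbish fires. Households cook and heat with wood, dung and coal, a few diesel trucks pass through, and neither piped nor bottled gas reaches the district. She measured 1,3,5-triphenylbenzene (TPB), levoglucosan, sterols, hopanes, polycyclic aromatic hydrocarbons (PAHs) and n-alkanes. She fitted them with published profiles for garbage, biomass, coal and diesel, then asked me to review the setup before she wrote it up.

The usual approach is to fit only the main sources, and its flaw is that a source with very little OC can still supply much of a fitted compound. Natural gas and LPG exhaust can be so rich in PAHs that, when its profile is missing, the model raises garbage burning to cover them, even with TPB in the fit. That requires gas to be burned in the area. None reaches this district, so there are no gas-derived PAHs to misassign. Her source list is right, and I advised her to finish as usual.

1. Keep solving C_i = Σ_j F_ij S_j with uncertainty weighting, where C is the ambient marker concentration, F is the marker-to-OC ratio and S is source OC. Retain TPB, the PAHs and both odd and even n-alkanes.
2. Read the modified pseudo-inverse normalized matrix to learn which compounds control the garbage estimate.
3. Check whether any profiles are too alike to separate. If a real source has to be dropped for that reason, say that its OC may be unapportioned or credited elsewhere.
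4. Examine the marker residuals along with R² and χ². A calculated TPB concentration well above the measured one would suggest that garbage is absorbing another source. Do not prefer a run merely because it leaves less OC unexplained.
5. Substitute other garbage profiles one at a time, since a more smoldering one can raise the estimate considerably. Do the same for biomass, whose contribution can move severalfold, and use stigmastanol as evidence for the dung in the fuel mix.
6. If fine-particle antimony can be measured, compare it with TPB as a qualitative check, expecting only moderate agreement.

She can then report her four-source run as the base estimate, with the range from the profile substitutions. One sentence on local fuels is enough to explain why it contains no gas profile.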